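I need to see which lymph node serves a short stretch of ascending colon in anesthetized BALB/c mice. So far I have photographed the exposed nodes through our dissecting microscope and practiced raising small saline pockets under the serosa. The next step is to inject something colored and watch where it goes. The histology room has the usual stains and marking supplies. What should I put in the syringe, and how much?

Best answer: Buy black Chinese calligraphy ink (AMI works) and inject 10 µl subserosally. It remains near the needle site yet blackens the draining node in seconds, so watch as you inject.

Other black tracers are no substitute. India ink and graphite leave a tidy spot with no visible drainage, even when correctly placed. Evans blue and Chicago blue at 2% do drain, but spread too far to link one segment to its node.

The evidence is qualitative and covers one brand per ink, so try yours in the ileum first. Look for a compact deposit, with a dark lymphatic and node within a minute.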